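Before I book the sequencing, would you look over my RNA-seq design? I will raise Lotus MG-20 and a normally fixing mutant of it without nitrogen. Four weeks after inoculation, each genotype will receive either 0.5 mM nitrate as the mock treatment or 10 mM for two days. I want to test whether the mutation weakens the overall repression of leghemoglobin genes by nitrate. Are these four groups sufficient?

A quick analysis of those groups could misjudge which genotype responds more. Your mock is an active dose: in MG-20 grown this way, it can lower leghemoglobin transcripts by a third to two-thirds or so. If the mutant lacks that first drop but responds normally above it, the two fold changes could match and you would miss a real defect. Deeper sequencing cannot supply the missing baseline.

Add a replicated 0 mM group for each genotype, and keep 0.5 mM as a treatment. Include two days of 10 mM KCl to check for salt effects. Take all nodules at the same age, since Lb1 and Lb2 decline with age. Those genes are nearly identical, so confirm that your reads distinguish them, or use gene-specific qRT–PCR.

Within each genotype, calculate log₂(expression at each dose ÷ expression at 0 mM), then test whether those changes differ between genotypes. Book the run once both nitrate-free groups are in the design.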